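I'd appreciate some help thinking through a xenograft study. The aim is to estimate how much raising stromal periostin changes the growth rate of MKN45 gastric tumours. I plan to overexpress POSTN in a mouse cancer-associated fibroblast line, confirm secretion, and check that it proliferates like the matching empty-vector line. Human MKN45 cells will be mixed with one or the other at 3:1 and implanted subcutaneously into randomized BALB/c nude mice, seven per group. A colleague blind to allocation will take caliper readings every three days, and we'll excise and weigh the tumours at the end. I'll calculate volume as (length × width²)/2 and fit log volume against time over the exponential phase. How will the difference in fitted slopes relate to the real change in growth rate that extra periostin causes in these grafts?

Let's follow the periostin first. It leaves the fibroblasts and largely lodges in nearby matrix, right beside the MKN45 cells, and mouse periostin is similar enough to human that we expect it to engage their integrins. The host supplies some in both arms, so we are measuring the effect of the extra amount. The implanted fibroblasts may be diluted or lost as the graft expands, which could make an effect fade. That would be a real feature of these grafts, though, and we would see it as the slopes becoming more alike later on.

Next we go from cells to a lump, which contains cancer cells, fibroblasts, matrix and fluid. Could extra stroma pass for faster cancer growth? A constant extra fraction only shifts the intercept on a log plot, so the fraction must keep diverging between arms to alter the slope. As a rough example, if stroma rose from 10% to 20% in one arm over three weeks, we would add about 0.006 per day to a slope of perhaps 0.1 to 0.15. That matters only for a very small effect. Substantial fibroblast overgrowth would matter more, but matched proliferation makes a large difference between arms less likely, and sections of the excised tumours can check it.

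Then we go from the lump to a number. The formula assumes a shape, but any steady proportional error again ends up in the intercept. Skin thickness inflates small tumours most and slightly flattens both curves, so we start fitting once the grafts are clearly measurable. Final weights give us a check on the volumes.

We should therefore expect the slope difference to be a fair, approximately unbiased estimate of the real change in graft growth rate over the fitted period. We fit a slope for each mouse, compare the groups, and report the difference per day with its confidence interval, converting each group's slope to a doubling time as ln 2 divided by the slope.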